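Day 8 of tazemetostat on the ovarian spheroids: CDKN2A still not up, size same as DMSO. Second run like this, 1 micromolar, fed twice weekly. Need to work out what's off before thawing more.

My best bet is that this line doesn't respond through CDKN2A, but I'll first blot the remaining spheroids for H3K27me3 against total H3, alongside DMSO.

- If the mark is down, the drug works. I'll check for CDKN2A deletion or promoter methylation, confirm my primers detect p16, and try other EZH2 targets.
- Day 8 may also be too early for growth effects, so I'll continue to day 14 to 21, splitting as needed and measuring ATP.
- If the mark persists, I'll use fresh stock, redose every two to three days, and compare 1 and 5 micromolar, pretreating in 2D because clearing the mark needs cell division.

If the mark is gone and growth is unchanged at three weeks, I'll call it resistant and thaw a sensitive control, ideally a SMARCA4-deficient SCCOHT line.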